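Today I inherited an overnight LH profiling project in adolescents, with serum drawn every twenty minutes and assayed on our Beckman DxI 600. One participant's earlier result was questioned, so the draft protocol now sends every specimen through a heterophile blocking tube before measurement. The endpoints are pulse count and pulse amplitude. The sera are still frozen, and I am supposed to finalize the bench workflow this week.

I cannot assume that treating everything will lower each profile evenly. With Beckman LH, blocking leaves most specimens about where they were but sends an appreciable minority up twofold to fortyfold. That could exaggerate amplitudes or pass for pulses.

I will build the profiles from untreated serum and check the questioned participant on a Roche Cobas first. Any evaluation of the tubes needs split aliquots from several people on both instruments, with treated divided by untreated LH for each specimen. An increase that Roche does not share implicates the tube, and I will not count it as secretion.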